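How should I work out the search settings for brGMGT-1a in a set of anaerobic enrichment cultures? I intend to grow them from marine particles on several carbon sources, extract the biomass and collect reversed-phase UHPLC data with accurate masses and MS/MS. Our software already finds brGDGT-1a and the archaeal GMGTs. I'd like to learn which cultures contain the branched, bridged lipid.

Search m/z 1019.994 just after brGDGT-1a first, and confirm each peak by MS/MS. The settings follow from how the signals arise.

The mass comes from the formula. Protonated brGDGT-1a appears at 1022.010, and the bridged compound has two fewer hydrogens:

1022.010 − 2.016 = 1019.994.

Forming one ring also removes two hydrogens, so brGDGT-1b lands on that same trace even with a 3 ppm window. Identity therefore needs fragments that match published spectra.

The time has to come from observation. Subtracting a few minutes works for isoprenoid GMGTs, but for brGMGT-1a in marine particulate extracts, one reversed-phase method gives the opposite sign and two maxima:

t ≈ t(brGDGT-1a) + 0.4 minutes, and t ≈ t(brGDGT-1a) + 0.7 minutes.

Your cultures and gradient may not reproduce those values, so follow that first look with a sweep of the complete trace. If no spectrum fits, run a known brGMGT-1a extract before scoring negatives. Score a culture as positive wherever both mass and fragments match.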